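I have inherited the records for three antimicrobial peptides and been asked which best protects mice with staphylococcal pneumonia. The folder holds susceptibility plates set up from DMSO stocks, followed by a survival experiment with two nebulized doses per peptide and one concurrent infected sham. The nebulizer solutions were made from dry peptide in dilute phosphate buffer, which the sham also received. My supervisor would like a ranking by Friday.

Seeing DMSO in the folder makes me check what the animals actually breathed. I would worry if soluble peptides had been nebulized in it to match an insoluble one. Inhaled DMSO may interact with dose and hide a high-dose benefit, and subtracting a sham would not repair that. I would then need aqueous arms, a sham for each vehicle and arms bridging the two.

But those stocks went only into the plates. The aerosols were made from dry material in buffer, so no mouse inhaled DMSO. The one sham matches every treated group, and I can do the ordinary analysis.

I will draw the survival curves first, counting humane endpoints as deaths. Next I will subtract sham survival from each arm's survival on the planned final day and attach confidence intervals. Then I will compare the peptides directly at each dose, allowing for multiple comparisons.

Friday's report can contain a single ranking. If two peptides are too close to separate with these group sizes, I will say so.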